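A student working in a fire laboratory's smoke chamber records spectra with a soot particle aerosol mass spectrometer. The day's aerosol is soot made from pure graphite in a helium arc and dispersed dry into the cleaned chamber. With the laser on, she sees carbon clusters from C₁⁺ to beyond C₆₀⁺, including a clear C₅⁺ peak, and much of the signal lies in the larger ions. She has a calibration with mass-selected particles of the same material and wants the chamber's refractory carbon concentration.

Question 1. When does adding up all the clusters exaggerate black carbon?

It does so in organic-rich smoke from smoldering biomass. The laser probably chars the organics, and C₅⁺ and larger ions can then account for about nine tenths of the cluster signal. For that smoke, only C₁⁺–C₄⁺ should be counted.

Question 2. Is that cause present in her chamber?

It is not. Soot made from pure graphite in helium carries essentially no organic matter to char. Such an arc produces fullerene-rich material, so the large clusters represent carbon that was already in the particles. Their presence gives her no reason to discard them.

Question 3. How should she calculate the concentration?

She should fit and sum the whole cluster series as usual, including C₅⁺ and the fullerene ions. She then divides that sum, in nitrate-equivalent mass, by the product of the relative ionization efficiency and the collection efficiency. The ionization efficiency should come from her calibration, evaluated over the same full range of ions.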